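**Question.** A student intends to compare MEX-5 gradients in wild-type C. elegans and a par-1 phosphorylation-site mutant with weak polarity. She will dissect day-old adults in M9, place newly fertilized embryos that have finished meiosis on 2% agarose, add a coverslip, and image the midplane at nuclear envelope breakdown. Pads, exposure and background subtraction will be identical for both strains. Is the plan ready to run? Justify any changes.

**Model answer.** The plan relies on a matched control to cancel a preparation step that acts while the measured trait is developing. Cancellation works only if both groups respond to that step equally. A mutation that weakens a process can also leave it more vulnerable to handling, perhaps by removing a backup, and the control then gives false reassurance.

The step here is mounting, since even a gentle coverslip compresses an embryo. Zygotes mounted just after meiosis must establish polarity in that state. Wild type generally does so normally, whereas the mutant can give variable results. The student could miss a real difference in the noise, or describe an artifact as the phenotype. Neither the size nor the direction of any shift is known, and because the effect rests on experience with one mutant, avoiding it is a cheap precaution for other alleles.

She should change the plan so that embryos polarize within the mother. With the microscope and pad prepared first, she should dissect, mount without delay, and stage at once in transmitted light. A zygote qualifies only if, when compression began, its maternal pronucleus was already migrating toward the paternal one, or it was older but not past envelope breakdown. The mere presence of two pronuclei doesn't qualify it. Younger and uncertain embryos must be rejected in both strains before fluorescence is viewed, and a slide with no eligible zygote calls for another dissection.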